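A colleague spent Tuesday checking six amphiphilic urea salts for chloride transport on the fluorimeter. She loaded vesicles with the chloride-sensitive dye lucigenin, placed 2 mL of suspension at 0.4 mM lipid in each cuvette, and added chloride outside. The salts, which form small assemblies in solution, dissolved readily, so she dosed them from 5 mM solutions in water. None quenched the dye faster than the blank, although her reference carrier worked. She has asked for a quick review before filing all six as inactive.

A quenching trace records the outcome of two events: the compound reaches the membrane, and it then moves chloride. Failure at either stage gives a flat line. Self-associating salts that transport when dosed from DMSO can show no significant activity from plain water, and a working reference carrier does not exclude this.

Before filing anything, she should remake all six at 5 mM in neat DMSO and pipette them straight into stirred vesicles, with no intermediate dilution in buffer. In her cuvettes, 16 µL gives 10 mol% relative to lipid. She should then try larger volumes, each with a matching DMSO blank, stopping before the solvent itself causes leakage.

The evidence is limited and varies between laboratories. The loss from water is known from chloride-electrode work, whereas some of the same salts are about equally potent from DMSO and 95:5 water/ethanol in a pH-gradient assay, for unknown reasons. She should therefore compare all three solvents by lucigenin, using one dose and one vesicle batch, and record the stock solvent and concentration beside each result.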